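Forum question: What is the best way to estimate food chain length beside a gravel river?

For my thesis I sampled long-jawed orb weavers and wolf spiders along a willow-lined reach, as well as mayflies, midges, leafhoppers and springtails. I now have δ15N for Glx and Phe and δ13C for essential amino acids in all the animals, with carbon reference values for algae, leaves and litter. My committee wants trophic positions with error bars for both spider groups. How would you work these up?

Best answer: The choice that matters most is how you count the final step. The textbook equation assumes that each consumer widens Glx−Phe by about 7.6‰, but spiders apparently add just 1.9‰. That costs them about 0.75 of a level, so one living on strict herbivores scores 2.25 instead of 3. Dividing everything by 1.9 fails too, because the insects below still fractionate normally.

1. Use your carbon data to estimate f, the algal share of protein, for each animal. Confirm that the mayflies and midges really depend on algae, and count any litter-derived share as terrestrial. Missing f by 0.1 moves trophic position (TP) by about 0.15.

2. Calculate each producer baseline as β_mix = 3.4f − 8.4(1 − f).

3. For spiders, use **TP = 2 + (δ15N_Glx − δ15N_Phe − β_mix − 1.89) / 7.64**.

4. For prey, use TP = 1 + (δ15N_Glx − δ15N_Phe − β_mix) / 7.64 with their own f. Do not tune β to put them at 2, because that erases real omnivory and microbial steps.

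5. Propagate errors in f, the measurements and the constants, for example by simulation. Use standard deviations of 1.39‰ for spider enrichment, 0.6‰ for ordinary enrichment, 0.9‰ for algal β and 1.6‰ for plant β.

6. Test the spider constant, since support for it is limited, especially in web builders. Within each channel (algae, living plants or litter), subtract the lowest prey's Glx−Phe from the spiders'. Intermediate consumers make this a noisy upper bound, but values well under 7.6‰ argue against the textbook figure.

7. Confirm that spiders sit roughly one level above their diet-weighted prey.

Choosing another spider constant would move both groups equally. The equation allows for one spider step, so it will undercount if your wolf spiders eat other spiders. Keep the 1.89 away from other predators and bulk δ15N.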